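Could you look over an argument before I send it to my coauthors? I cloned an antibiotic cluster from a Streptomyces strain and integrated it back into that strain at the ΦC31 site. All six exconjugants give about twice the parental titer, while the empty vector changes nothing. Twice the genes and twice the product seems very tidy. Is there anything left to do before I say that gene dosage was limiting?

Yes, build one more strain. Your extra copy also sits somewhere new, and neither exact doubling nor agreeing clones separates position from dosage.

Remove the parent's cluster, check that production disappears, and insert your construct once at the same ΦC31 site. Ferment several verified clones alongside your current strains. If they reach the doubled titer, relocation is enough. If they only recover empty-vector levels, your dosage argument is supported. Anything between suggests both.

Either extreme is possible, and published evidence is limited and inconsistent, so find out in your own producer.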